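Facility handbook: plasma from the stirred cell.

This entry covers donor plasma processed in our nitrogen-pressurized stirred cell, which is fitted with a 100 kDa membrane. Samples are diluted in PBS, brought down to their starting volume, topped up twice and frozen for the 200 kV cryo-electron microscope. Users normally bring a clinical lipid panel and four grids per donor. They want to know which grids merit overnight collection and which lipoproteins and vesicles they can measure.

1. Agree on the target before loading grids. Like a spin filter, this membrane holds back immunoglobulins and fibrinogen and passes albumin incompletely, even with top-ups. These proteins are superimposed throughout the ice and obscure LDL, whereas the larger VLDL remains recognizable. A high LDL value on the lipid panel therefore does not predict visible LDL.

2. Change the preparation if the target requires it. Retentate can suffice for detecting VLDL. For clearer VLDL and vesicles, use a 35 nm size exclusion column. Do not use that column to rescue LDL, because it depletes LDL and HDL along with the background. For LDL sizing, pilot density ultracentrifugation or arrange NMR.

3. Take pilot movies and align them. Start near 0.55 nm per pixel, −5 µm defocus and 32 electrons/Å². Confirm that bilayers are resolved, since they distinguish vesicles from lipoproteins.

4. Approve retentate grids that have thin vitreous ice and filled spheres of roughly 30–80 nm without a bilayer. A grainy field is normal, and refreezing the same material will not remove its protein.

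5. Enter 18–25 nm objects as putative LDL. Do not require them for approval, and warn users that missed LDL shifts pooled size distributions upward.

6. Let pilot counts determine the collection length. Vesicles, typically around 50 nm, appear only occasionally, so a good grid may show none during screening.

7. Automate only the visible classes. Train vesicle segmentation on bilayers, using liposomes for plentiful examples, and measure with a Hough circle transform, which tolerates broken rings. Check against hand annotations for each preparation, because protein degrades detection.

8. State the limits in the report. Particles adhere to carbon, so counts are not plasma concentrations. Evidence for masking is qualitative and comes from one imaging setup. To assess it on this microscope, image the same amount of purified LDL in buffer and in retentate.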